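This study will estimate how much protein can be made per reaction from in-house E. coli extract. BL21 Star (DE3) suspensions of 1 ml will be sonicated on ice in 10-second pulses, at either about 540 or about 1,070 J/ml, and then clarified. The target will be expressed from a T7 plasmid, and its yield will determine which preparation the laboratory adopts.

Lysis energy and run-off will be analyzed together. Omitting run-off on the basis of strain would understate what the high-energy lysate can deliver, because over-sonicated extract makes more protein after it, even in BL21 Star (DE3). Restoration to the moderate-energy yield will not be assumed.

Each clarified lysate will be split three ways. One portion will be frozen directly. Another will be spun at 12,000 RCF for 10 minutes at 4°C, and its supernatant frozen. The third will receive full run-off, consisting of 1 hour at 37°C before that same spin. Yields of the actual target will be compared within each energy, and then between energies, across independent preparations.

Run-off will become routine if it helps at both energies and will be omitted if it helps at neither. The incubation will be dropped if spinning alone provides an equal gain. If the benefit is confined to 1,070 J/ml, that combination must reproducibly exceed the 540 J/ml extract to be adopted. Otherwise, we will use 540 J/ml and reserve run-off for salvage.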